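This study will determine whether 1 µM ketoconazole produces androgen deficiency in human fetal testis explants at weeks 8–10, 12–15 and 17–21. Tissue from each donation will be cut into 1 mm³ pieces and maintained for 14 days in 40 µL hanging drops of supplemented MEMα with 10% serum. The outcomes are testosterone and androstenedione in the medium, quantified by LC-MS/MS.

The primary comparison will use only cultures without added hCG or LH. Supplementing all arms might seem to protect the controls, but stimulation can obscure ketoconazole's action and leave treated tissue androgen sufficient. Basal secretion is expected to be adequate even in the oldest group. A separate arm will receive 1 IU/mL hCG solely to verify that the tissue responds.

Every fetus will contribute to both vehicle and ketoconazole arms, each containing 0.1% DMSO. Medium will be fully exchanged at 48-hour intervals and combined into one sample per piece. Percentage suppression will equal 100 × (1 − T/V), where T is the treated value and V is that fetus's vehicle mean. Paired tests will be run within age groups, with the fetus as the unit.

Sample sizes should allow for testosterone reductions of less than half in older tissue. Weak suppression will prompt a dose pilot that monitors cord structure, cleaved PARP and BrdU.

Because reports on hCG conflict, a subset will receive vehicle and ketoconazole in both its presence and its absence. Later protocols may include hCG only if suppression survives its addition.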